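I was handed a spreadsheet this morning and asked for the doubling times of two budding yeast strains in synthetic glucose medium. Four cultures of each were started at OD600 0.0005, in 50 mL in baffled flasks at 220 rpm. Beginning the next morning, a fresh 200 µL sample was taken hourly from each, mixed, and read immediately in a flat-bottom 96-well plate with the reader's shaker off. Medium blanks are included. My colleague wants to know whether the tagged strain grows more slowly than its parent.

That starting OD makes me stop and check where the growth happened. When so few yeast grow in an unshaken well, they settle and build separate microcolonies. Readings then depend on where those colonies sit under the beam, and replicates disagree despite similar founder counts. For that setup I would want about 0.01 in 200 µL to get a lawn.

These cells grew in swirling flasks, though. The plate held only freshly mixed samples for the moment of reading, so no colonies could develop on its floor. The thin start is fine, and I can analyze the data as usual.

I will subtract the blanks, keep the exponential-phase points that are clearly above background and within the reader's linear range, and regress the natural log of OD on time for each flask. Doubling time is ln 2 divided by the slope. That gives me four values per strain, which I will compare with Welch's t-test. I will send my colleague both means and their difference with a 95% confidence interval.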